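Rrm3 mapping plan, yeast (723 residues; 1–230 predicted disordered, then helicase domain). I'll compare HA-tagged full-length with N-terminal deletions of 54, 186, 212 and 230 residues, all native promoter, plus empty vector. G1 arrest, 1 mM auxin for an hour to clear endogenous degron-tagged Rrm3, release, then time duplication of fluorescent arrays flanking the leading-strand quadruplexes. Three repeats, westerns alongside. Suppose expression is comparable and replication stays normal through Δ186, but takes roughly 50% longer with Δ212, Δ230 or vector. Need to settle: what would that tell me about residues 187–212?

Let's draw the boundary first: Δ186 works, and removing another 26 residues looks like having no protein. Could we simply have broken the motor? Δ212 leaves about 18 residues before the predicted helicase domain, so the boundary would have to be misplaced, or the shortened linker or a neighbouring HA tag would have to interfere enough to abolish function. Cutting within disordered sequence usually spares the adjoining fold, and comparable expression argues against gross instability. A dead motor is therefore the less likely explanation, although a western cannot measure activity.

Now we can go through the handling. Auxin at 1 mM can affect yeast growth signalling, and arrest and depletion may be imperfect. But every strain gets the same treatment, and full-length rescue alongside a slow vector control shows that the assay responds to Rrm3. Those effects wouldn't create a step between Δ186 and Δ212.

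The arrays deserve more thought, because they are DNA coated with fluorescent repressors, and Rrm3 helps forks pass bound proteins. They could contribute to the delay, depending on how tightly the repressors bind. That would change which obstacle we blame while leaving the mapped boundary intact. The same reporter with mutated quadruplexes, with and without Rrm3, would measure their share.

We would conclude that residues 187–212 contain, or overlap, an element Rrm3 needs for normal replication through this quadruplex-containing interval when the first 186 residues are absent. Those first 186 are dispensable in this assay. A recruitment or partner-binding site is a reasonable hypothesis, but we haven't shown that mechanism or that the segment is sufficient. An internal 187–212 deletion would test whether it is also required in otherwise intact Rrm3, and checking nuclear localisation and helicase activity would narrow down its job.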